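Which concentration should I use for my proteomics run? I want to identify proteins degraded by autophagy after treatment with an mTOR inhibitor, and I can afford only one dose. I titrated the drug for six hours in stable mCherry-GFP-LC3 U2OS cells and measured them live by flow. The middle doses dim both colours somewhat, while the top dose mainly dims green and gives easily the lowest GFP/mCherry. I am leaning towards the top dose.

The dimmer red at your middle doses may be exactly the degradation you want. Lysosomes destroy mCherry too, so GFP/mCherry can cancel complete flux and reward delivery alone.

Repeat the titration, including cells expressing mCherry-GFP without LC3. Divide each channel's median by its same-plate vehicle value to get F, then calculate 1 − F(LC3)/F(control). Green scores autolysosome formation, and red scores degradation. Among doses where both exceed vehicle noise, choose the highest red score.

Not every lab sees early mCherry loss, so check that bafilomycin A1 largely prevents yours.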